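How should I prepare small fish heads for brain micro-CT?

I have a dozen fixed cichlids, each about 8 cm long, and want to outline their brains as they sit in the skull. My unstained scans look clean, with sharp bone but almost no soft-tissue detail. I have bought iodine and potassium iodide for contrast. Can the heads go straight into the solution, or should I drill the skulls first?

Best answer: Take out both eye lenses before staining. Make a small cut at each corneal margin, sever the lens attachments and lift the lens out gently, leaving the eye cup seated. Lenses soak up enough iodine to harden the X-ray beam, causing streaks and dark bands that can make nearby brain read falsely low. Your clean unstained scans cannot predict this. The bias has not been quantified, so inspect the orbits after staining.

Skip the drilling. With fresh solution daily, iodine reaches the brain of a fish that small within days.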